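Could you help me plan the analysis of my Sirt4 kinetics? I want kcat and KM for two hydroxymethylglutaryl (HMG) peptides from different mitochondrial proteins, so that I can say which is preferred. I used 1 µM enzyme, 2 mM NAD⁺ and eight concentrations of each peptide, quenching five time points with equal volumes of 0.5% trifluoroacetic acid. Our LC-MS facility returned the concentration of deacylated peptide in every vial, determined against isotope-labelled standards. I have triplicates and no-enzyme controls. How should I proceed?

Fit your product concentrations by ordinary Michaelis-Menten analysis, and compare the peptides by kcat/KM.

Sirt4 rates on HMG peptides need an extra correction when they come from nicotinamide release or NAD⁺ consumption, since these substrates can drive NAD⁺ hydrolysis without being deacylated. Your facility quantified the deacylated peptides themselves. Those numbers already count only completed reactions, and scaling them by a coupling fraction would make correct rates too low.

1. Convert vial concentrations to reaction concentrations by multiplying by two for the quench, unless the facility has already done so.
2. Inspect the no-enzyme controls. A little unmodified peptide in the starting material gives a constant offset, which will not affect a slope. Subtract any rise over time from the corresponding reaction.
3. Plot product against time for every reaction. Take the initial rate from the linear region, preferably before about a tenth of the substrate has been consumed.
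4. Fit v = Vmax[S]/(KM + [S]) for each peptide by nonlinear regression, keeping the replicates as separate points. Look at the residuals for systematic departures.
5. Check that your concentrations extend on both sides of KM. If a curve never approaches saturation, report only kcat/KM, obtained by dividing its slope at low substrate by the enzyme concentration.
6. Calculate kcat = Vmax/[E], using your 1 µM enzyme concentration, and divide by KM to obtain the efficiency.
7. Report the ratio of the two efficiencies with a confidence interval. The peptide with the higher value is preferred under your conditions, provided the difference exceeds the uncertainty.

In your methods, state that the constants are apparent values at 2 mM NAD⁺ and that product was quantified directly by LC-MS. The measurements you have are the right ones for this comparison.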